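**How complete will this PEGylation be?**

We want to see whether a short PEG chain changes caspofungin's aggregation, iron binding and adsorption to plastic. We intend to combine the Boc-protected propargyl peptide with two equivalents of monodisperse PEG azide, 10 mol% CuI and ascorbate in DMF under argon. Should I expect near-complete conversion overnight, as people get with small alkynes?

**Best answer**

Expectations from small alkynes assume that the substrate leaves the catalyst alone, whereas yours is a known metal binder. When such a compound greatly outnumbers the metal, it can lock up the entire supply, and extra time may then achieve very little.

You have ten peptides for each copper, every one with an array of hydroxyls and amides. Conversion could fall far short, even to nothing, and the PEG's bulk would be an easy thing to blame by mistake.

Protecting caspofungin's amines with Boc is no assurance that it will click without a ligand. It can remain wholly unreacted, probably because those other groups sequester copper. The record across labs is mixed, and I can't say how your azide will behave, so measure conversion in a pilot.

Build 2,2′-bipyridine into that first run. I'd guess at 0.2 equivalents, premixed with 0.2 of CuI, and 0.4 of ascorbate. Sample for LC-MS at two hours, looking for the sum of the peptide and PEG azide masses, and go to 60°C if progress is slow. If it stops, try more copper-ligand complex or TBTA in small vials before waiting any longer.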